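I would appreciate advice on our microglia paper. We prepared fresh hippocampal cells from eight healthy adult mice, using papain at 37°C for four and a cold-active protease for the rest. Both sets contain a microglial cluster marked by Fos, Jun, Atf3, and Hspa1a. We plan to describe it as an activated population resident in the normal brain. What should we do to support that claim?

First establish whether the cluster predates digestion. Cold slows transcription without abolishing stress responses and can trigger its own, so both protocols could generate these cells. Evidence for that comes from outside mouse brain, which is a reason to test both of yours in replicate.

1. Put 10 mM 4-thiouridine in the dissociation buffers for about 30 minutes, keeping the tubes dark. Process unlabeled samples alongside to check background and effects on expression.
2. If feasible, label intact mice equally long and homogenize the hippocampus immediately. Genes strongly labeled there too may just turn over rapidly, though injection can add stress.
3. Fix the cells in 80% methanol, add 10 mM iodoacetamide overnight at room temperature, and quench with DTT. Alkylate the homogenate RNA as well.
4. Sequence, count T-to-C changes with base quality of at least 20, and compare each marker's conversion rate with the controls.
5. Discard molecules bearing at least two changes and rerun your original clustering, trying neighboring cutoffs too.

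If the cluster dissolves into the other microglia, it probably arose during preparation. Survival supports your claim without proving it, because labeling is incomplete and misses stress that came before it.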